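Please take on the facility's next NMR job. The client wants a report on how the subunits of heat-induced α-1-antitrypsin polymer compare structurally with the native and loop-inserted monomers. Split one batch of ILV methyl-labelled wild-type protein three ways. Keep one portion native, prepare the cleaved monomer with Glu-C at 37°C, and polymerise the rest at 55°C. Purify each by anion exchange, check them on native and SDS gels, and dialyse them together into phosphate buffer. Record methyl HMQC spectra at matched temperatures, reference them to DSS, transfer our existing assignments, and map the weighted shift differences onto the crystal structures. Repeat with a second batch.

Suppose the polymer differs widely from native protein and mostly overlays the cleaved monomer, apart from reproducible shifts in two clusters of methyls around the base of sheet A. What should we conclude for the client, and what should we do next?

A polymer spectrum that mostly overlays the cleaved monomer points to well-folded subunits with an inserted loop and an expanded sheet A. It is tempting to call the two clusters the polymer interface, so I need to consider what else could put them there. Shared dialysis, matched temperatures and DSS make solution or referencing differences unlikely. Slow tumbling would mainly broaden peaks, and indiscriminate heat damage should not give the same two compact clusters in both batches. Transferred assignments could be wrong for an individual moved peak, but hardly for whole neighbourhoods.

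The reference troubles me more. Cleaved antitrypsin stands in for the fully inserted state when it is cut at or beside Met358–Ser359, leaving a strand long enough to fill sheet A to its base. Glu-C cuts after glutamate, most likely Glu354 here. That would shorten the inserted strand by four residues, leave Ala355 to Met358, including labelled Ile356, on the other fragment, and place a new carboxylate near the bottom of the sheet. An intact loop in the polymer could fill positions that my reference leaves empty. The shifts are therefore just where the monomer itself may be unusual, and mapping onto a conventionally cleaved crystal structure would conceal that. A second batch would repeat the effect, and the gels would not reliably resolve it.

A real linkage could also perturb this region, since the chain must continue from the inserted strand. I suspect the reference contributes, but these spectra cannot tell me how much.

I would tell the client that the subunits closely resemble the loop-inserted form, while the two clusters cannot yet be attributed to polymer contacts or a particular linkage. Next I would prepare labelled monomer cut at Met358, using limited chymotrypsin digestion and purifying away any complex, and confirm both references' cut sites by intact mass. In a matched HMQC, differences that vanish would be attributable to the Glu-C cut, and only those persisting against both references would be reported as candidate polymer features.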